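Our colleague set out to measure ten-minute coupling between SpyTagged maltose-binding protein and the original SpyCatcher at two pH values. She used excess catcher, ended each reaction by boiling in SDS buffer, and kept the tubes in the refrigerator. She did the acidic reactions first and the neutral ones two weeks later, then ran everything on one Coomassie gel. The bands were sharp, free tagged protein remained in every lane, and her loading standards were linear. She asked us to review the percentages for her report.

Repeat the timed reactions and run the gel immediately after heating. Boiling in SDS may not permanently stop this pair, possibly because some SpyCatcher refolds. Her tubes held both unreacted partners, so conjugate could have accumulated in the refrigerator, with an extra two weeks for the acidic samples. Reboiling cannot break the bond, and sharp bands and linear standards cannot show when it formed.

Her present percentages should be labeled as upper bounds. Roughly twofold inflation seems possible, but the evidence is thin and the dependence on time and temperature is unknown, so she should not apply a correction factor.

The repeat should go as follows.

1. Have the gel and tank ready, and time the reactions at both pH values to finish together.
2. At ten minutes, add SDS buffer, heat at 95 °C for five minutes, and run the samples straight away beside an equally loaded unreacted reference.
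3. Calculate the coupled fraction as 1 − U/U0, where U is the unshifted tagged protein's intensity and U0 is the reference intensity. With Coomassie, she can cross-check using (C/Mc)/(C/Mc + U/Mu), where C is the conjugate's intensity and Mc and Mu are the masses of conjugate and tagged protein.

If she must store future samples, she could add a large excess of free SpyTag peptide before denaturation to consume the remaining catcher, then freeze aliquots at −80 °C. These precautions are unproven, so she should check them first.

1. Split an incomplete reaction, running one aliquot immediately and the rest after the longest planned storage, including thawing and warming.
2. Denature the partners separately, combine them at the usual concentrations, and run this mixture fresh and after identical storage.
3. Accept storage only if fresh and stored values agree within replicate variation and the denatured mixture shows negligible conjugate.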